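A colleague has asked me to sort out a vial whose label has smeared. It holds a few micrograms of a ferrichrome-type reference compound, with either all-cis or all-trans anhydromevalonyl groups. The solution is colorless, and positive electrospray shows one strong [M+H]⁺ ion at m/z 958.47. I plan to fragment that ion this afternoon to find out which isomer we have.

Direct fragmentation disappoints when iron is bound, because the isomeric complexes give similar spectra. That complex would appear at 1011.38, however. Mine is at 958.47, so it is already the free ligand and needs no chelator treatment.

I will go ahead as planned at about 35% normalized collision energy. Strong hydroxyornithine loss (130.074 Da), with the three acyl groups retained, will indicate trans. Mostly stepwise acyl losses (112.052 Da each) will indicate cis, even if a faint 828 appears from loss of acyl plus water.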